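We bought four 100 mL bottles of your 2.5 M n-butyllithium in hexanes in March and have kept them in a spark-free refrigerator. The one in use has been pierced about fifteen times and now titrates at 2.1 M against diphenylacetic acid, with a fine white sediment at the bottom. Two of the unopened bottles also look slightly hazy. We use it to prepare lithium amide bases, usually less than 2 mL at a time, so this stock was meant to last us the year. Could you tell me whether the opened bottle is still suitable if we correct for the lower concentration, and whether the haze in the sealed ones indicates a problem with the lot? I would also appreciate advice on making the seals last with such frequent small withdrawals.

Yes, the opened bottle should be fine for lithium amides if you dose it at 2.1 M, which is 0.48 mL per mmol. The sediment is most likely lithium hydroxide from moisture and lithium hydride from slow decomposition. Let it settle and draw from the clear liquid. Air also produces soluble lithium butoxide, which can affect sensitive enolate reactions, so change bottles if selectivity drifts or the titre falls quickly.

Slight haze in sealed bottles is common and does not by itself indicate a faulty lot. To check, titrate one in duplicate and make it your next working bottle. A result near 2.5 M is reassuring. If it is below about 2.3 M, or a seal looks damaged, please send us the lot number, results and a photograph.

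At 2 mL a time, each bottle faces at least fifty punctures, so reducing that number will help most:

1. Transfer 15 to 25 mL by cannula into a dry, inert storage flask with a PTFE valve, and use that as your working stock.
2. Let the container reach room temperature before use, so that moisture does not condense on the seal.
3. Clamp it and withdraw under slight positive pressure of nitrogen or argon, vented through a bubbler, so that air is not drawn in.
4. Use a sharp, dry 20 to 22 gauge needle on a Luer-lock syringe, choosing a fresh spot each time.
5. Replace the outer cap tightly and store the bottle upright in your spark-free refrigerator.

Titrate the working stock every two to four weeks and before important reactions. Handled this way, your supply should last the year, though smaller bottles would suit your next order better. If a bottle develops a leaking seal or heavy crust, arrange disposal through your safety office, as the contents and residue can still ignite.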